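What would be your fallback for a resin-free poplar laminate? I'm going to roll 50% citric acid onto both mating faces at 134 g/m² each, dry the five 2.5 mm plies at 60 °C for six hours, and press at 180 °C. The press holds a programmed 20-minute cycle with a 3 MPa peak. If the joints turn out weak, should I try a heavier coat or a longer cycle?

Best answer. Too little pressure is the customary suspect, but 3 MPa is enough for this wood. Notice instead that you are treating both halves of a joint with something that works by reacting with them. With glue, a weak joint often means a starved one, but when the material is its own adhesive, that instinct can send you the wrong way.

Two acid-coated poplar faces are prone to severe delamination, so a heavier coat would spend veneer on an arrangement that already fails. Whether the fault lies in the quantity or the placement is unsettled, and a longer cycle isn't an established cure.

Try leaving one face of every joint bare, preferably from your first panel. Put 134 g/m² of solution on top of four sheets, mark those sides, and dry them. Stack them coated side up, cap with an untreated fifth, and keep your cycle. Then check that dry shear exceeds 1 N/mm².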